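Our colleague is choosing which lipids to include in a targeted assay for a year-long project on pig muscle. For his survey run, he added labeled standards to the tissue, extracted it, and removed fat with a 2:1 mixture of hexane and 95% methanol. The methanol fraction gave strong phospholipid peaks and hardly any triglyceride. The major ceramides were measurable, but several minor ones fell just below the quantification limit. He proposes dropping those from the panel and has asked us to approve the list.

The list should wait, because the cleanup may have pushed those ceramides below the limit. With 5% water in the methanol, expect less than half the ceramide signal that anhydrous methanol would give. The loss affects short and long chains alike, as far as is known, and strong phospholipid peaks say nothing about it. Adding standards early was right, but a standard cannot bring back a peak that is too weak to measure.

He should repeat the survey using 2 mL of hexane and 1 mL of methanol with exactly 2% water per dried extract from about 3 mg of muscle. Most storage fat will still leave, while the ceramide penalty shrinks to around a quarter. He should then dry the methanol layer and reconstitute it as concentrated as the remaining fat allows.

Muscle may behave somewhat differently, so he should compare 0%, 2% and 5% water on triplicate pooled aliquots, analyzing both layers. The panel should be chosen at the lowest water content that gives acceptable triglyceride removal.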